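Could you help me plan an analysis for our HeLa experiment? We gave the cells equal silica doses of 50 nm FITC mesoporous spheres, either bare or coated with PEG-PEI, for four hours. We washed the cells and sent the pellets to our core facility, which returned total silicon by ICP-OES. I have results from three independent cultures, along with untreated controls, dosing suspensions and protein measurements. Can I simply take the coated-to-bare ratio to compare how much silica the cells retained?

Yes, the ordinary ratio is appropriate after background subtraction and normalisation. These formulations become difficult to compare when their amounts are inferred from fluorescein emission, because adsorbed PEG-PEI can strongly dim the dye. Your numbers are elemental silicon measurements. The brightness of FITC plays no part in them, so they need no brightness correction.

1. Review the facility's usual quality checks. Confirm that the treated samples lie within the calibrated range and that silicon recovery was acceptable.
2. Convert each reported concentration to a silicon mass by multiplying by the sample volume and any dilution factor that the facility has not already applied.
3. Divide by the protein mass corresponding to that pellet, so that wells containing more cells do not appear to retain more per cell.
4. Subtract the silicon per milligram of protein found in untreated cells from the same culture. This removes background from the cells, medium and handling.
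5. For each culture, calculate the ratio as net coated silicon per milligram of protein divided by net bare silicon per milligram of protein. Use the dosing suspension results to confirm that both groups received the intended amount.
6. Show all three ratios and summarise them with their geometric mean. If you want a confidence interval, calculate it on the log ratios and transform it back, treating each independent culture as one replicate.

Describe the outcome as cell-associated silica, since washing can leave some particles attached to the outer membrane. A ratio above one then means that the cells retained more of the coated material, subject to the variation among your cultures. You can complete this analysis with the data you already have.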